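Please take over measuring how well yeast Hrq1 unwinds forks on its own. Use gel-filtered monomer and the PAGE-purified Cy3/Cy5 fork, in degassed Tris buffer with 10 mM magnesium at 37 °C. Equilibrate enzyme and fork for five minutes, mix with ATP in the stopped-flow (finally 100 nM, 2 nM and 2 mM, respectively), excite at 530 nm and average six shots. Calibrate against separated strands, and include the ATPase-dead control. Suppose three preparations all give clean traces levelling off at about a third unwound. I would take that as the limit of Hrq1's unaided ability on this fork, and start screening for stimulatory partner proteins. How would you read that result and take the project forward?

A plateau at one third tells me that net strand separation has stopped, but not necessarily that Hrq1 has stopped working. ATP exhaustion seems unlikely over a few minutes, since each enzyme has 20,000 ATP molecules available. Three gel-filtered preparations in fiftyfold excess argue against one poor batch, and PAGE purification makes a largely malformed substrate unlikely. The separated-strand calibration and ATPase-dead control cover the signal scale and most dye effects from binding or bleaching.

The strands could be reannealing, or Hrq1 could be letting go early. Before pursuing either, I ask which arbitrary choice all these runs share. The enzyme always meets DNA first and ATP last, and a true limit should survive reversing that order.

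I could not predict the outcome from principles. Experiments on Hrq1, so far few, suggest that exposure to ATP first can roughly double the plateau, even with gel-filtered monomer, although the mechanism is unknown. Your third may thus considerably understate what it does unaided.

Before screening, I would incubate Hrq1 with ATP and magnesium for five minutes at 37 °C and start with fork, alongside the original order, keeping final concentrations and the ATPase-dead control unchanged. I would take the better order as the baseline, and investigate reannealing if they match.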